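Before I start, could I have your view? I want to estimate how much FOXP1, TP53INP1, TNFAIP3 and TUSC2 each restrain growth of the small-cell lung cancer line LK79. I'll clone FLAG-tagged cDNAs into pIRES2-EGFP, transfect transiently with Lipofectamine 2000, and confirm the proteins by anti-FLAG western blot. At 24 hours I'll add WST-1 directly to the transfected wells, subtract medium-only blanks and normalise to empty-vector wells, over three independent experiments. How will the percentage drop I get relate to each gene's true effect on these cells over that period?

WST-1 reports the metabolism of everything in the well, but only cells that express the plasmid feel the gene directly. So I first want to know what fraction that is. If it were 80 or 90%, the dilution would hardly matter. Small-cell lung cancer lines often grow as loosely attached clumps and take up lipid complexes poorly, though, so a minority is quite likely, and nothing in your plan measures it. A FLAG band can come from a few strongly expressing cells, and normalising to empty vector corrects for shared reagent toxicity without removing the untransfected cells' signal.

Roughly, the drop you see will be the expressing fraction multiplied by the drop within those cells. If 20% express a gene that halves their signal, the well falls by only 10%, close to ordinary well-to-well scatter. Expression also takes hours to build, so a purely growth-arresting gene has little time to show itself by 24 hours.

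Your vector offers a remedy. Measure the EGFP-positive fraction for each construct by flow cytometry, then compare EdU incorporation and death within that population against EGFP-positive empty-vector cells. Alternatively, sort them, replate equal numbers and follow growth for a few days.

As planned, the percentage drop will underestimate each gene's effect, quite possibly severalfold. A small drop would not show that a gene is weak, and differences in delivery could scramble the ranking of the four.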